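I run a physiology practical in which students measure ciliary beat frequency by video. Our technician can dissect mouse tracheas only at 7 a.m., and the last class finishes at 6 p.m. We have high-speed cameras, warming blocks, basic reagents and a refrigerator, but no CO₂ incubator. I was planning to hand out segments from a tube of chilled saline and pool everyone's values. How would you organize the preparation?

Keep the segments warm in a bath containing potassium and glucose. Cold plain saline immediately stops something like two-fifths of the beating cells, and warm saline lets beating cease within about six hours.

1. For each liter, dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. These give 150, 4.15 and 10 mM. Mouse tracheal cilia can beat in this for twelve hours without added calcium, magnesium or buffer. Keep the full amount of glucose, since the salts alone are good for only about two hours and lower amounts are untested.

2. Have your technician dissect in this solution, and give students the same solution for imaging.

3. Store the segments at 37–37.5 °C without gassing. Even with potassium present, hours in the refrigerator can cost about half the beating cells.

4. Have students film one second at about 300 frames per second for frequency, noting the mouse and the time since dissection.

5. Have them add 1 µm beads and film ten seconds at 30 frames per second. They should count beating cells per field and divide each bead's net displacement by its path length. Fresh tissue scores above 0.9, while about 0.2 means Brownian motion. This catches damaged segments whose few survivors beat normally but move no fluid.

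6. Plot class results against time instead of pooling them. The evening class should see frequencies roughly a third above those of fresh tissue. The reason is unknown, and richer medium does not abolish the rise. Any treatment exercise needs a simultaneous untreated segment from the same animal.

7. Rehearse the entire day with parallel segments in L-15 plus 10% fetal bovine serum. The evidence for the glucose bath is slim and covers frequency only, so check flow, viability and pH yourself. Late flow may weaken in either solution.

Exercises that rely on external calcium or a fixed pH will need calcium or a buffer added.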